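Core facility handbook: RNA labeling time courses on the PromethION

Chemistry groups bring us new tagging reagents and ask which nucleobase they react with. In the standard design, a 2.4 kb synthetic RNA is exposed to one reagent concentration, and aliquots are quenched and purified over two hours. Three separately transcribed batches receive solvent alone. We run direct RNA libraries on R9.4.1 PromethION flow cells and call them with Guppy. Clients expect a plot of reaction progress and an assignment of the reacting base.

Use whole-transcript mismatches for the progress plot, but make the assignment from individual sites. These flow cells use the same pore as R9.4.1 MinION cells, and U is its least dependable call under Guppy. A tag accumulating on C can drive errors up mainly at U. Correcting the totals for time zero cannot fix this, because those errors accumulate along with the tag.

1. Analyze the three solvent batches separately. They reveal both the normal error at each coordinate and its reproducibility.
2. For each coordinate and aliquot, divide mismatches by the sum of matches and mismatches. Keep indels apart for use as supporting evidence.
3. Choose a read-depth floor and a noise threshold from the spread among solvent batches. Otherwise, low-yield aliquots may contribute spurious extremes.
4. Subtract the solvent mean at the same coordinate. Never skip this step, as uncorrected rankings favor sites that were difficult before any reagent was added.
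5. Rank the differences within each time point, then count A, C, G and U in the first and last 5%, about 120 coordinates each. Assign the base that is enriched among the largest increases compared with both the opposite end and the RNA's overall makeup. This result takes precedence over the tallest progress curve.
6. Try narrower and wider tails, then substitute a solvent batch for the treated sample. Withhold the assignment if it depends on one cutoff or also appears with solvent alone, since either suggests an artifact.
7. Examine indels and dwell times over five-base windows centered on the assigned base. Report the magnitude of each shift, because large read counts make negligible changes significant.

Tell clients that this suggests a parent base and gives neither an adduct structure nor per-molecule calls. It is not dependable for 2′-O-methyl groups. The evidence is narrow, so verify the behavior of new chemistries on this instrument with known standards.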